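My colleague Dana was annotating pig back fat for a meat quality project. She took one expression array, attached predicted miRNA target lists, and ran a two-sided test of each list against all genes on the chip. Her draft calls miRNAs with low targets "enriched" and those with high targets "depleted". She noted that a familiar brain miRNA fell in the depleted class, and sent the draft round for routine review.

The main correction is to remove the depleted class. In a single profile, low targets are evidence for an abundant miRNA, but high targets do not mark miRNAs as detectably rarer than those with ordinary targets. Many of the latter are probably already below the level needed for measurable repression. High sets also tend to have long, GC-poor 3′UTRs, so gene characteristics may contribute, though causation is unsettled. The brain miRNA does not rescue the class, because equally scarce miRNAs can have unshifted targets.

Dana should redo the analysis as follows.

1. Retain genes called present, or those above the median signal if there are no calls.
2. Take conserved seed-match predictions, such as TargetScan's, merge them by seed family, and retain families with over 50 expressed targets.
3. Replace the whole-chip background with all expressed predicted targets.
4. Apply a Wilcoxon rank sum test and a Welch t-test to log expression, both one-sided for lower targets.
5. Rank families by the number of targets below the background median divided by the number above.
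6. Shortlist those supported by at least two methods, using p < 0.1 and a comparable number of leading ratios. Describe all others as showing no detected repression.

She should then repeat this with random target sets and an independent fat profile, and compare UTR length and GC content among the low, unshifted and high groups. If she measures miRNAs, each shifted group needs its own comparison with the unshifted group, because the low group alone could create an overall correlation. Demonstrating relief from repression requires inhibiting the miRNA and seeing its signature selectively vanish relative to controls.

The draft should also admit that agreement with real abundance is modest. The screen misses some abundant miRNAs, flags some scarce ones, cannot distinguish family members, and overlooks purely translational repression.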